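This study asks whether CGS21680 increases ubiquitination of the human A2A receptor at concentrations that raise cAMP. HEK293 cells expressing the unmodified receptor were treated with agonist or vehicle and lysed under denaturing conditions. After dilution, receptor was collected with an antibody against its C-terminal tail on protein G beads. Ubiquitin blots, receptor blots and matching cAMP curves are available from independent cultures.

Most analysts would divide the ubiquitin signal by recovered receptor and compare agonist with vehicle, and we will do so. That comparison can mislead when a bulky protein G purification cassette is fused to the A2A tail, because the living cells then respond less sensitively to agonist. Here, antibody and protein G met the receptor only after lysis and cannot have affected signalling. No redesign is needed. We will calculate agonist-to-vehicle ratios within each culture and plot their geometric means, with confidence intervals, against the corresponding cAMP responses.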